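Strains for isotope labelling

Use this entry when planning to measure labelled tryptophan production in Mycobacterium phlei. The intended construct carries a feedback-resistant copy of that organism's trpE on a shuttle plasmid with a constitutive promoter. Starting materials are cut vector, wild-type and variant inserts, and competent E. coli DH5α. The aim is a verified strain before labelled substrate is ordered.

1. Hold back most of each ligation. Mycobacterial trpE Ser67Ala and His170Asn consistently fail to clone in DH5α under pMV262's hsp60 promoter, and your construct could be lost likewise.
2. Transform one DH5α batch with wild-type, variant and vector-only aliquots to distinguish technical faults from variant-specific failure.
3. Check orientation and sequence promoter and insert, because colonies can contain defective plasmids.
4. Use intact variants if present. Troubleshoot if wild type also fails.
5. If only wild type clones, borrow the remedy that works in M. bovis BCG, although unconfirmed here: try electroporating the remaining ligation directly into M. phlei.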